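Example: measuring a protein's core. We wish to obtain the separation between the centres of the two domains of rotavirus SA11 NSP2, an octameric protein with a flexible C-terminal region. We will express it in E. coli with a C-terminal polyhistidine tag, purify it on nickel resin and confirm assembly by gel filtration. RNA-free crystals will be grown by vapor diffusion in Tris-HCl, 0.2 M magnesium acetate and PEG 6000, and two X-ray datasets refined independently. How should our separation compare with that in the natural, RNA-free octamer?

The detail that stands out is the position of the tag, which is attached directly to the flexible C-terminal region. A mobile tail can be nudged into one position or another by a few added residues or by a crystal contact, so the tag could influence whether that region appears open, closed or disordered. If we were asking which tail conformation the natural protein prefers, this would matter.

Our measurement, however, concerns the two folded domains. Each contains well over a hundred residues, and their relative position is set by the contacts between them and by extensive packing against neighbouring subunits in the octamer. To change their separation appreciably, the tag would have to refold a domain or pull it away from those contacts. A short, usually disordered peptide on the end of a flexible tether is poorly placed to do either, because the tether can move at little energetic cost without dragging the core along. Gel filtration showing a normal octamer would also argue against gross misfolding or disrupted assembly.

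We calculate each centre from the ordered core residues, leaving out the tag and the mobile tail and using the same residues for both datasets. The tail's position then makes no direct contribution. Each centre is an average over many atoms, so local changes in side chains or surface loops have little effect. For example, moving five residues by 3 Å in a domain of 150 residues shifts its centre by only about 0.1 Å. The two independent refinements will show how reproducible the measurement is.

Our separation should therefore closely match that in the natural, RNA-free octamer, to within roughly an ångström, allowing for coordinate error and the normal small motions of the domains. The tagged construct is suitable for this measurement.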